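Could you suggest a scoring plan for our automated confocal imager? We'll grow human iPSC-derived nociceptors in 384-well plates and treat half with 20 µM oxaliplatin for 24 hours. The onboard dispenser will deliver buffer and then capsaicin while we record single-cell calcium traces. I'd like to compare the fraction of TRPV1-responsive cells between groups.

Look at the buffer traces first. With one line and pipetting setup, this treatment causes real buffer responses, and your dispenser may reveal them too. They inflate a mean + 3 SD threshold, masking any capsaicin signals underneath.

If you see true transients, limit each well's threshold to one preset ceiling, calibrated on your imager between untreated buffer noise and clear capsaicin signals. That is workable, though the number of responders regained is uncertain. Report buffer-responsive cells separately and repeat the comparison without them. To remove those responses at the bench, add 3 µM tetrodotoxin to both groups.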